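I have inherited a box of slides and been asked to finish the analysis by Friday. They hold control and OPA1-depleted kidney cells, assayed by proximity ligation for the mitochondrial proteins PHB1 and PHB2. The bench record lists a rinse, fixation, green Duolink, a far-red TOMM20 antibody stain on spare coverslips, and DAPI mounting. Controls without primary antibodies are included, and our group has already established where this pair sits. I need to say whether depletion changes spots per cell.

People usually count whichever coverslips they have, which can undercount if the cells were loaded with MitoTracker Red CM-H2XRos before fixation. In that case I would want fresh dye-free coverslips for counting, with stained partners for location and content.

These cells went straight from a rinse into fixative, so that concern does not apply. I will count them as usual, projecting whole-cell stacks, setting one threshold from the negative controls, and dividing spots by nuclei. The TOMM20 spares will tell me whether mitochondrial content also changed.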